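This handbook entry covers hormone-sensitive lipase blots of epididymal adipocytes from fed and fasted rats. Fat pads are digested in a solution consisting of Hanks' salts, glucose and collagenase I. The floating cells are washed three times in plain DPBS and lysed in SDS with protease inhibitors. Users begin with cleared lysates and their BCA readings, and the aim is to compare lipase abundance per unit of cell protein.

1. Read the isolation recipe first. When adipocytes are prepared with BSA, some persists through washing, counts as cell protein and can attract antibodies at 60–65 kDa. None of these solutions contains BSA, so ordinary loading and normalization are appropriate, with no extra cleanup.
2. Run pooled lysate from 2.5 to 20 µg when setting up the antibody. Signal should rise in proportion to load. Agreement between replicates is insufficient, because saturated bands also agree.
3. Load about 10 µg per lane, provided that falls in the proportional range. Use the BCA readings as they stand, since they reflect protein from the cells.
4. Image total protein directly after transfer. This records what reached the membrane before blocking adds other protein.
5. Probe for the lipase and divide each band by its lane's total protein signal. This corrects small differences in pipetting and transfer.
6. Compare fed and fasted groups using one value per rat, because the animal is the independent unit.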